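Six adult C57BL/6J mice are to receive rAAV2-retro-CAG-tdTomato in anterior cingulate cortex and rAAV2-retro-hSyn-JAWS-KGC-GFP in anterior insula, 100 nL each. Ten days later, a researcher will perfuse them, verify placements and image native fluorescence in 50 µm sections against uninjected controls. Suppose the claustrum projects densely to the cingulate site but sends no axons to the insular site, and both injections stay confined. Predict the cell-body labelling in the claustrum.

The labelling follows from where each virus can enter. rAAV2-retro is taken up by axon terminals at the injection site and carried back to their cell bodies, and it does not appreciably cross synapses. Claustral neurons projecting to the cingulate can therefore acquire tdTomato. With no claustral axons at the insular site and no spread into the neighbouring claustrum, they have no route to the GFP virus.

The reporters are unequal, which is worth considering. CAG-driven tdTomato is bright and fills the soma, whereas hSyn-driven JAWS-GFP is membrane-targeted and usually harder to see by native fluorescence. That could hide a weak insular projection in an unknown circuit, but under your premise there is none to hide. Ten days is also short of peak expression, so counts may be lower than at three or four weeks, but a dense projection should already be visible with this red reporter. Green neurons at the insular site and in its known input regions would confirm that the GFP virus worked.

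The other thing to watch is proximity. Labelled insular neurons and their processes lie close to the claustrum, and green fibres may pass through or around it. These should be distinguishable from claustral somata with a defined boundary and optical sectioning, so they don't change the prediction.

Expect many tdTomato-positive cell bodies in the claustrum, predominantly on the side of the cingulate injection, with essentially no GFP-positive or double-labelled claustral cell bodies. Uninjected controls should show only autofluorescence.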